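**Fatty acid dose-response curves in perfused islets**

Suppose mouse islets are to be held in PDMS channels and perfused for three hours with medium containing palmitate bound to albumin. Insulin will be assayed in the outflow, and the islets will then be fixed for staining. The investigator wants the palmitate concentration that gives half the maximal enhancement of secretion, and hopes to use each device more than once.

The fitted concentration is only as good as the dose reaching the islets. PDMS adsorbs albumin, so the carrier concentration in the channel may differ from that in the reservoir. Coating with the MPC polymer Lipidure-CM5206 seems an easy answer, but when it is deposited from pure ethanol the walls can continue to adsorb albumin. The most important choice in preparing them is therefore the solvent. An ethanol/chloroform mixture leaves less albumin bound than either ethanol coating or no treatment.

First, combine absolute ethanol and chloroform at 1:9 (v/v) and dissolve the polymer to 0.5 wt%. Chloroform's toxicity makes a fume hood necessary.

Second, expose a spare device briefly to the solution. PDMS swells in chloroform, so confirm that the islet pockets keep their shape and the bond holds before treating the rest.

Third, dry the devices thoroughly. A night of venting followed by vacuum is a reasonable first attempt, though untested as a schedule. Once dry, they can be autoclaved for 20 min at 120 °C.

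Fourth, run the actual medium through a device without islets and compare inlet with outlet. The coating is known to help with albumin at 0.23 mg/mL over a few hours, which does not settle the fate of palmitate or dilute insulin. Small hydrophobic molecules can also enter bulk PDMS. Measure recovery of all three at their working concentrations, since losses could affect both axes of the curve.

Finally, after methanol or paraformaldehyde fixation, clear out the islets, wash with ethanol and sterilise by heat. Albumin blocking persists for several cycles. It is no evidence that the fixative has gone, so follow islet viability in reused devices.

For this experiment, coat from ethanol/chloroform and fit secretion against the measured palmitate concentration.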